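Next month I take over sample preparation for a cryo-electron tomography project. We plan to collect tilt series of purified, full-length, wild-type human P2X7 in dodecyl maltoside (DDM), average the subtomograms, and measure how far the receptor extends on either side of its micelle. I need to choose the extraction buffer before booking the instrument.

Ordinarily I'd borrow the mouse recipe, but complete rodent maps don't guarantee a complete human one. In single-particle work, human P2X7 prepared with little cholesteryl hemisuccinate (CHS) can lack cytoplasmic density while the rest resolves, for reasons still unsettled. Subtomogram averaging could likewise make my receptor look too short.

Extraction with roughly double the mouse CHS gives single-particle maps containing that domain, so it's my starting point for tomography. I'll extract in 40 mM DDM with about 17 mM CHS Tris salt, confirm the domain by focused classification, and then measure.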